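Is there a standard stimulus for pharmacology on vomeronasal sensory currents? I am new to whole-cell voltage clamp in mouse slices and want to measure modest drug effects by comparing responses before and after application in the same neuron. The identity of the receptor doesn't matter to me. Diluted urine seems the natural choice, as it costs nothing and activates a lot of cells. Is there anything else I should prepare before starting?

**Accepted answer:** Pick the stimulus by how much current it produces in one cell. Urine excites many neurons, but at 1:100 and −70 mV you get just a few picoamperes, and a modest drug effect is lost in the baseline. The sulfated steroid E1050 (17β-estradiol 3,17-disulfate) at only 10 nM can give about 500 pA, turning 20% inhibition into a 100 pA change.

The price is searching. Responders lie in the apical layer and may make up a tenth of cells or less than a hundredth, so calcium imaging may help you find them.

Make the dilution fresh, equalize DMSO across solutions, and try 5 s focal applications at −70 mV. Use vehicle repeats to learn how quickly the cell recovers and whether it runs down. From their coefficient of variation, pick n repeats per condition with CV × √(2/n) under 0.07. Inhibition is 1 − I(drug)/I(control) for that neuron, and it should reverse on washing.

Those big responses have been documented only narrowly, in genetically altered mice, so reproduce them in your preparation before committing.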